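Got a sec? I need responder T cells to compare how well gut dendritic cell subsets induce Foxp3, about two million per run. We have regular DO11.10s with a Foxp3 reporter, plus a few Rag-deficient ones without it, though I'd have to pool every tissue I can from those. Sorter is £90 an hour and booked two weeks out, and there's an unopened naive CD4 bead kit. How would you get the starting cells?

I'd use the Foxp3 reporter DO11.10s, enrich with beads, and then sort. These mice have existing Tregs and memory cells through endogenous TCR alpha chains, and beads can leave CD25-negative Foxp3+ cells behind. A dendritic cell subset that expands those could look as though it induces Foxp3.

1. Book the sorter now. With pre-enriched cells, allow about an hour, or £90 per run, plus time for the dendritic cells if you're sorting those too.

2. Pool spleen and peripheral nodes from two young mice, which should comfortably give two million after losses. Leave out gut tissue and mesenteric nodes, where more cells are antigen-experienced.

3. Run the naive kit, then sort live CD4+ KJ1-26+ CD62L-high CD44-low CD25-negative, reporter-negative cells into medium with serum. Keep the preparation cold, because CD62L sheds easily.

4. Reanalyse a little, aiming for at least 98% purity and essentially no reporter-positive cells.

5. Start with 50,000 to 100,000 dye-labelled T cells per round-bottom well, one dendritic cell per five to ten T cells, and a titration of ovalbumin peptide. Read at day four or five, with added TGF-beta as a positive control. Choose a violet proliferation dye if your reporter is GFP.

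While you wait, try the kit on one reporter mouse and use those cells to settle the peptide dose, since strong stimulation suppresses Foxp3 induction. Check their reporter and KJ1-26 staining too. If they're about 95% naive with only a few Foxp3+ cells per thousand, beads alone are reasonable for finding large differences between subsets. Use one responder preparation across all subsets, and confirm the main result with sorted cells.

The Rag-deficient mice are best saved for a small confirmatory experiment, as their spleen and peripheral nodes have very few Tregs and need only bead purification, with intracellular Foxp3 staining as the readout. Pooling every tissue to reach two million would use up scarce mice and could bring Tregs back in. Even without ovalbumin, their gut CD4s can have a Foxp3+ fraction as high as wild type or higher, probably induced by cross-reactive food or microbial antigens. Not every colony shows this, so check yours by staining each tissue you plan to use for Foxp3, along with the purified starting cells.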